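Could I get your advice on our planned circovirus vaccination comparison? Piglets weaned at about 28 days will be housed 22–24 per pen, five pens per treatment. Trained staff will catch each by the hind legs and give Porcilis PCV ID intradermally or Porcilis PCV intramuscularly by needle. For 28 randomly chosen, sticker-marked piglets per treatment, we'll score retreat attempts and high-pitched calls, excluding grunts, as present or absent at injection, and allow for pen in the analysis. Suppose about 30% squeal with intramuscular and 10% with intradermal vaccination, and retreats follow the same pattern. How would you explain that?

I'd take that to mean intradermal vaccination is less painful or aversive at the moment of injection. Porcilis PCV ID is normally given needle-free as 0.2 mL into the skin, whereas the intramuscular product involves a needle and 2 mL pushed into muscle. Less penetration and tissue distension should mean fewer squeals and fewer attempts to pull away.

I did wonder about catching them by the hind legs, since that can make a piglet squeal by itself. But both groups are caught the same way, and you score at injection. Handling could account for some responses in each group, but it gives no reason for 20 percentage points more in one. It could hide a difference if nearly every piglet were already screaming, and at 10% and 30% you're far from that ceiling.

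Those rates amount to about three versus eight piglets, so the pen-adjusted interval will be wide and may include no difference. Still, squeals and retreats both point toward the intradermal procedure being gentler.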